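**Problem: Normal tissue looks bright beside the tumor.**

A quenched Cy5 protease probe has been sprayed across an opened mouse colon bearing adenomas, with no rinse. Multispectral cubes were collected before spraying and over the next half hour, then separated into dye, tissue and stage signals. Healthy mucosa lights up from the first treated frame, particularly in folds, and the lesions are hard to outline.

Quenched probe glows even while intact, and its spectrum can be shifted from that of activated probe. A library with one dye entry reads most of this glow as activation. Pooling in folds changes over time, so first-frame subtraction cannot remove it.

**Remedy:** Give intact probe its own component.

1. Using the original settings, image probe on skin immediately after application. Tumor activates it too quickly to serve here.
2. Take the activated spectrum from an adenoma at its peak, around 30 minutes.
3. Subtract each site's autofluorescence from its spectrum.
4. Refit all cubes as nonnegative sums of fixed activated, intact, tissue and stage spectra.
5. Total only the activated component in each region, subtract its pre-spray value, and divide by area and, if it varied, volume.

**Verification:** Skin should remain in the intact channel, and an inhibitor should reduce lesion signal. The gain in accuracy is unestablished, so compare fits with and without the added component. If the normalized probe spectra match within replicate scatter, or their weights seesaw, return to one dye spectrum with baseline subtraction and an inhibitor control.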